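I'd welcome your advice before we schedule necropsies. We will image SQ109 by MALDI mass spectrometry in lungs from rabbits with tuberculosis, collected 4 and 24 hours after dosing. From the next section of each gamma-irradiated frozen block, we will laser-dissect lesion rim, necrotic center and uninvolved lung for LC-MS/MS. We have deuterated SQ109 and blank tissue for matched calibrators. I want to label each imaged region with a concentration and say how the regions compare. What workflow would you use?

The customary workflow assigns each dissected value to its imaged region and trusts the standards to cover losses, but standards added at extraction are blind to drug that has already gone or won't leave the section. With SQ109, dissected rims sit about tenfold beneath whole cellular lesion homogenates, against about 2.5-fold for uninvolved lung. Your labels could show a fourfold contrast between regions with similar levels.

The essential change comes at necropsy. Save uninvolved lung and cellular lesions from every rabbit, and homogenize and extract them unirradiated under your usual containment. Degradation during dissection, incomplete extraction and irradiation are only candidate explanations, but this reference helps with any of them. Then proceed as follows.

1. Limit time on the microscope and tune the extraction. A smaller gap signals progress, though the gaps I described outlast such efforts. Get caseum, the necrotic material, frozen quickly as a cheap precaution.

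2. For each tissue in a few rabbits, run a homogenate, a section extracted straight after cutting and an adjoining laser-dissected section, all irradiated and anatomically alike. Run the unirradiated homogenate beside them. Look to handling if only the dissected section is low, and to sectioning, extraction or calibration if both sections are.

3. Estimate a multiplier for each tissue by dividing unirradiated homogenate concentrations by dissected concentrations from the same animals. Use lesions that closely resemble the rims, or you risk correcting away real structure. Check that the multiplied values follow homogenates from rabbit to rabbit at both times. Passing means that the two measurements are consistent, though both could still be off.

4. If you can't obtain a caseum homogenate, use the cellular lesion multiplier. How well it transfers has yet to be shown, so recalculate with a plausible spread of multipliers.

Label rim and lung with their separately scaled concentrations, give caseum a range, and call it higher or lower than its neighbors only if that holds across the whole range.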